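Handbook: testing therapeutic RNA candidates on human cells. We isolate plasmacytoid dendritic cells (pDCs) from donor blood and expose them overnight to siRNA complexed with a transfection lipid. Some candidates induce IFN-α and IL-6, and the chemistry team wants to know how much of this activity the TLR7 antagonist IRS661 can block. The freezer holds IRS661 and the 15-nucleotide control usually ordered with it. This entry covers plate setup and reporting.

The cytokine in each supernatant reflects everything the cells encountered, including the siRNA, the lipid and the control oligo. A control that stimulates makes blockade look stronger, and one that inhibits makes it look weaker. In mouse pDCs, the usual 15-mer can elicit IL-6 and IFN-α at 1 µM without agonist. The evidence comes from one laboratory and does not establish the same behavior in human cells, so check your control on donor cells.

1. **Order an IRS661 scramble as the control.** Specify a fully phosphorothioated 20-mer of identical base composition, so that the chemistry matches. Disrupt the 5′ inhibitory motif and avoid CpGs and guanine runs, which can confer activity. Use a previously tested design or screen two. Buying a purer 15-mer is unlikely to help, since endotoxin-free material can also stimulate.
2. **Start both oligos at 1 µM.** Keep them equimolar and revalidate at higher doses, where the backbone may inhibit responses.
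3. **Set up nine conditions per donor.** Give vehicle, scramble or IRS661 to cells in medium alone, lipid alone and complexed siRNA. Never omit the siRNA-free wells, because they expose stimulation by the oligo itself.
4. **Assay IL-6 and IFN-α in all nine.** Include any other cytokine you will report. A control can leave agonist-driven IFN-α almost untouched while raising IL-6.
5. **Qualify the scramble before interpreting blockade.** It must stay at baseline without siRNA and match vehicle with siRNA. Across donors, the stimulated scramble-to-vehicle ratio should be close to one, with uncertainty well below the effect of interest. Replace it if it stimulates, and lower the dose if it inhibits, since scrambling does not guarantee inactivity.
6. **Report inhibition against both references.** Subtract the unstimulated vehicle value from each response and calculate 1 − (IRS661 / vehicle), then 1 − (IRS661 / scramble). A mismatch warns that the control is affecting what you tell the chemists.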